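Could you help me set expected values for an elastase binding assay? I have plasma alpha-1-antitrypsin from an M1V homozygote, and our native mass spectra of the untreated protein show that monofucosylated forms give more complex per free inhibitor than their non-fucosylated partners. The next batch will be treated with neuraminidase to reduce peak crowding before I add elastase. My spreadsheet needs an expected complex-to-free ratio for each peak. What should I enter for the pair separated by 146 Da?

Enter the same ratio for both, measured on desialylated protein. The fucose survives neuraminidase, but its advantage disappears, apparently because core fucose acts by repositioning the glycan's sialylated tips. Your untreated values would overpredict the fucosylated form's relative binding.

To confirm this, give untreated and fully desialylated aliquots the same substoichiometric elastase dose in at least three independent experiments. Divide the monofucosylated complex-to-free ratio by its partner's, and expect about one after digestion. Keep separate values for sialylated M1V, and repeat this check for every new protein, variant or digestion.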